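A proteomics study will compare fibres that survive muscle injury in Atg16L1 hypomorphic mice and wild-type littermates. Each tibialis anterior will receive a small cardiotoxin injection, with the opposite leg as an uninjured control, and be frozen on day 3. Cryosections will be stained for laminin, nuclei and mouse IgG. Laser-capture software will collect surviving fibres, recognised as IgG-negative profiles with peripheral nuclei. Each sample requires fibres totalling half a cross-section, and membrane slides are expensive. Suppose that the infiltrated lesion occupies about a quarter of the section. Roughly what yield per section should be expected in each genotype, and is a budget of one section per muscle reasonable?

Subtracting a lesion of one quarter leaves three quarters of a section, or 1.5 times the required area. That is a ceiling, since it assumes that every fibre outside the infiltrate is IgG-negative and recoverable. One section suffices only if at least two thirds of that remaining tissue is collected.

Central nuclei should remove little more, because regeneration at day 3 is just beginning and is concentrated within the lesion. Connective tissue and cutting losses will take some of the margin, plausibly leaving 60 to 70% of a section in injured wild types. Uninjured legs should have more to spare.

IgG exclusion, however, reports membrane integrity rather than survival. Fibres beyond the infiltrate can receive sublethal toxin damage, and how much IgG enters depends on how quickly they reseal. ATG16L1 contributes to plasma membrane repair as well as autophagy, so hypomorphic fibres may stay leaky for longer and take up IgG while remaining alive, with peripheral nuclei. The infiltrates could be equal in size and the uninjured legs entirely clean, yet the software could reject much of the surviving mutant muscle. If, for illustration, half the outlying fibres were positive, the yield would be below 38% before cutting losses.

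Extra sections would restore the amount of protein, but the comparison would then set most wild-type survivors against only the least affected mutant fibres, potentially discarding the difference of interest. The size of this risk cannot be calculated from the lesion area.

Expect roughly two thirds of a section in wild types and possibly much less in hypomorphs, and do not yet commit to one section per muscle. First stain sections from the injured muscles of both genotypes on ordinary glass and measure the area the software accepts. If both comfortably exceed half, with similar exclusion outside the lesion, budget one section. If hypomorphs lose many otherwise intact fibres to IgG staining, budget from the measured yields and collect those uninfiltrated IgG-positive fibres as a separate pool.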